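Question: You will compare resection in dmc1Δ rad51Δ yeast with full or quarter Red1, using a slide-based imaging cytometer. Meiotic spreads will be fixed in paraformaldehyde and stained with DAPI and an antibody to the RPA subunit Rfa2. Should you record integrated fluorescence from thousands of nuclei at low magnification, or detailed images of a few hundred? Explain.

Model answer: Integration merges all sources of a signal, so unrelated material is counted as target regardless of sample size. In fat-cell extracts, for instance, albumin left from isolation is counted as cellular protein.

Here the unrelated material is RPA in large, DAPI-poor clumps. These are more common at low Red1, so the fast scan should overstate that strain's resection while hiding the reason.

Take the detailed images. Whole-nucleus Rfa2 is unreliable because clumps occur even in rad50S cells, which break DNA without resecting it. Set area and DAPI cutoffs on rad50S versions of both genotypes. Score clumps blind in at least 100 nuclei per strain, quantify chromosomal foci and tracks separately, and measure resection physically by hotspot Southern blot.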